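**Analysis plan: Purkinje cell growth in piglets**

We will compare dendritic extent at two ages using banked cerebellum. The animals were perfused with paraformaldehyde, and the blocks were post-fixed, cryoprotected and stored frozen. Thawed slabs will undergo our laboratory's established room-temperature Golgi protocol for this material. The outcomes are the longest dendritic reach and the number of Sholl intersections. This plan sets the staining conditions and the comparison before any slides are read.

Incubation will remain at room temperature. A month in ice water is warranted when brain has been frozen unfixed, because warmth then lets the thawed tissue digest itself during impregnation. Our blocks were fixed before freezing, so that process has already been stopped. Cooling offers no demonstrated advantage for them and could shorten the visible dendrites we intend to measure. We will stain both ages in shared batches, confirm filling on spare sections, and trace blind at matched locations and depths. Ages will then be compared using one mean per animal.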